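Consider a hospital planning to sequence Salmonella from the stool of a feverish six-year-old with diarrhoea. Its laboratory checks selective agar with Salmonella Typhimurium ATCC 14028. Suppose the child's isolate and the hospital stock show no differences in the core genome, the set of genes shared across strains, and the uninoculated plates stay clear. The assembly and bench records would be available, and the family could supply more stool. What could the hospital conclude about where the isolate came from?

Start with the routes by which an isolate reaches the sequencer. It can enter through bench contamination or mislabelling, through infection from a laboratory source, or through infection elsewhere.

The first two routes predict a match. A match would exclude the third only if outside isolates always differed from stocks. In the ATCC 14028 lineage they often do not: patient, livestock and environmental isolates with no known laboratory link are frequently identical to stocks. Descendants living outside laboratories are the likely explanation, although that remains an inference. Even a few differences would not separate the routes, because stocks themselves differ by up to about 15 core bases.

We therefore need observations on which the routes disagree.

1. Each route needs an opportunity. Ask every laboratory that handled the stool whether it holds the strain and used it at the same time. Ask the family about laboratories, biological waste, food and animals.
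2. History can leave traces beyond the core. Remove contaminating DNA from the assembly and compare genes of at least 300 base pairs with the reference. Engineered transposons point to a laboratory, whether by contamination or infection. New natural plasmids or prophages favour time outside, though they occasionally arise in stocks. Most genomes carry neither, so absence tells us nothing.
3. Bench contamination travels with the isolate, so resequencing cannot expose it. It does not travel with fresh stool sent to a laboratory that lacks the strain. This makes independent culture the most informative step.

If that culture yields the same strain by sequencing, it is really present. Both infection routes predict this, so investigate all exposures. If it does not, and the control was handled alongside the original, suspect contamination and audit the batch. Otherwise the source stays unresolved, because shedding may have ended.

Meanwhile, link no other cases on similarity alone, and keep the child as a provisional case unless independent evidence indicates contamination.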